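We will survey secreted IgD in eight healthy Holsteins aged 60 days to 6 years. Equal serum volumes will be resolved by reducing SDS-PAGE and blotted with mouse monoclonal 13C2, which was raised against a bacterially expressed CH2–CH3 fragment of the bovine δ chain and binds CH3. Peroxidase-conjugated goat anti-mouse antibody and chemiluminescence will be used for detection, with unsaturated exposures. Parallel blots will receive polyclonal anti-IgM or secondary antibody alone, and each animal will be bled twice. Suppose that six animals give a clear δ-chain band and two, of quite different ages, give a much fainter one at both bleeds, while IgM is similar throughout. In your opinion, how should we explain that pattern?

Comparing band intensities assumes that 13C2 detects each animal's δ chain equally well. Similar IgM argues against poor loading, poor transfer or general immunoglobulin deficiency, and the secondary-only blot addresses cross-reaction with bovine immunoglobulin. Neither control tests the epitope, and an inherited difference there would persist across bleeds.

An allelic substitution in CH3 could therefore mimic low IgD. It would have to fall within one short epitope and weaken binding severalfold. Since heterozygotes should retain about half the signal, both faint animals would probably need two copies. That is possible in a closely bred population, but nothing here points to such an allele.

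Glycosylation also deserves thought, because the bacterial immunogen lacked the glycans of serum IgD. However, masking shared by all animals would largely cancel. To explain this pattern, glycosylation near the epitope would have to differ greatly and stably in just two healthy animals, which is unlikely. By comparison, large differences in concentration require nothing unusual: IgD is a minor isotype, regulated separately from secreted IgM, and its serum level spans roughly a hundredfold among healthy humans.

The likeliest explanation is that these two cattle have persistently lower serum IgD, reflecting individual variation with no evident relation to age or IgM. The blot does not establish whether production or clearance differs. Before claiming an inherited IgD deficiency, sequencing the CH3 exon in faint and strong animals would address the remaining possibility of an epitope variant.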